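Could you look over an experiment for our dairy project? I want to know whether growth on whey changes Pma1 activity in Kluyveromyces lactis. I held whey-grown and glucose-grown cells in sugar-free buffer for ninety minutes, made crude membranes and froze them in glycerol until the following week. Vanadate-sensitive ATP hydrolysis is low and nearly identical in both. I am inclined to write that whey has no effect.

Reporting "no effect" could mean mistaking two backgrounds for two pump activities. In baker's yeast, expect starvation to remove around 80% of Pma1 activity and freezing around half, glycerol notwithstanding. Together they can leave only oligomycin-sensitive ATPases, which vanadate also inhibits.

Regrow both cultures, skip the buffer hold and assay on preparation day. Subtract the rate decrease caused by 40 µM oligomycin from that caused by 400 µM vanadate in parallel wells. This assumes your background transporters respond to oligomycin. Kluyveromyces may behave differently, so check one preparation before and after freezing.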